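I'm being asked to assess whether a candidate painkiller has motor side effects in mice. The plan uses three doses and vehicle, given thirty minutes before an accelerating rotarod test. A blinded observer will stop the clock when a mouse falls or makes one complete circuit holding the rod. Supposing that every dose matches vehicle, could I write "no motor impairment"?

Performance here has two components, and the stopping rule decides which get counted. When a score blends components, a surplus of one passes for the other. Drug pairs ranked by network distance to toxicity genes can come out in the wrong order, possibly because having many or central targets shortens the distance regardless of risk.

For me the extra component is hanging on, and the rule sensibly keeps it from inflating a coordination score. But my claim would cover motor function generally. A compound that slackens muscles might spare walking and shorten clinging, and I'd have stopped watching just before the groups separated. That pattern can occur between genotypes. For this drug I can only suspect it.

So a null result would speak to walking alone. Cutting off at the first rotation can conceal a true effect, while timing only falls could misname it incoordination. I'll ask for the first rotation to be noted with the clock running, all rotations counted, and trials ended at a fall or 300 seconds. If only the later phase shrinks with dose, I'll follow up on grip and motivation. I'll report no rotarod impairment only if the confidence intervals exclude a meaningful loss in both phases.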